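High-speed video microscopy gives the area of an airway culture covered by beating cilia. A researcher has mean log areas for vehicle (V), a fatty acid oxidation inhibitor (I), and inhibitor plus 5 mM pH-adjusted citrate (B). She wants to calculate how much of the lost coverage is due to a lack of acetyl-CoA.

Inhibition removes V − I, so fractional recovery is (B − I)/(V − I). Perfect acetyl-CoA replacement should only match citrate alone, S, giving roughly (S − I)/(V − I). This dose of citrate or acetate can itself block differentiation, perhaps by slowing fat oxidation. As S approaches I, recovery therefore vanishes. Evidence is scant, so measure S before metabolites.

Cytosolic shortage also predicts that inhibiting SLC25A1 or ATP citrate lyase alone reduces ciliation. It can, but labs differ, so test this, confirming depletion and trying knockdown or BMS-303141 before concluding otherwise.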